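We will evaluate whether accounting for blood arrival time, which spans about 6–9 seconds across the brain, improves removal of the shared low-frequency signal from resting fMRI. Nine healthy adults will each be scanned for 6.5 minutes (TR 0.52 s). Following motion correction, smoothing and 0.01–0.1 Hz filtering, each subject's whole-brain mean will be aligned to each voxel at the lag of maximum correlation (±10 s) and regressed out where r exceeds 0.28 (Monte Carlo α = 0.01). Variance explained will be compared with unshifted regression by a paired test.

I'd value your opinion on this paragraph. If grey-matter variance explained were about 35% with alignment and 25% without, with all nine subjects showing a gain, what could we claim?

Our readout responds to any resemblance between a voxel and the shifted global mean. Since the search includes zero lag, it favours alignment, so nine gains out of nine tell us less than their size does.

What would we get by chance? Roughly, 390 seconds at 0.09 Hz bandwidth gives us 70 independent samples, and ±10 seconds offers only a handful of independent lags. An unrelated slow signal might explain 3–5% at its best lag, and most such fits would fail our threshold. If a voxel shared the signal with no delay, fitting a lag would add about one parameter, worth roughly one or two percentage points. A narrower spectrum would raise these figures, but ten points would need far fewer independent samples than we probably have. Running another subject's global mean through the pipeline would measure the chance floor.

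Could something besides blood transit supply the lagged signal? BOLD also reflects neural activity and local vascular response times. Delays spanning several seconds fit circulation well, but some removed variance could be neural, which limits our interpretation without undoing the gain.

We could claim that alignment removes substantially more of the shared low-frequency signal, about ten percentage points of grey-matter variance or 40% in relative terms, with probably only a small part due to fitting. That is consistent with blood arrival delays, though it does not establish that everything removed is noise or that connectivity estimates become more accurate.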